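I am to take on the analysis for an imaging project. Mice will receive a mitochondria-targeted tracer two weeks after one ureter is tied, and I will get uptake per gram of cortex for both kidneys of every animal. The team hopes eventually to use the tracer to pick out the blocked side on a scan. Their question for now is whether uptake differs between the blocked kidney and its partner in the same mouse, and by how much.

My first instinct is a paired comparison of the two kidneys. Before settling on it, I should ask whether it requires the partner to be normal.

It would if I were estimating how far obstruction moves uptake from its healthy level. The partner is an unsafe baseline for that kind of question. In male BALB/c mice at two weeks, its isolated cortical mitochondria manage only about half the sham rate of ADP-stimulated respiration on succinate, and subtracting sides removes shared changes. I would need time-matched shams.

But the team is asking for the contrast within a mouse. Whatever has happened to the partner kidney properly belongs in that contrast, since a scan would see it too. Shams are unnecessary for this answer.

I'll calculate blocked minus partner for each animal, plot the pairs, and report the mean difference with its paired confidence interval. I'll describe it as a difference between sides, with no claim that either is healthy. The paired design goes ahead as planned.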